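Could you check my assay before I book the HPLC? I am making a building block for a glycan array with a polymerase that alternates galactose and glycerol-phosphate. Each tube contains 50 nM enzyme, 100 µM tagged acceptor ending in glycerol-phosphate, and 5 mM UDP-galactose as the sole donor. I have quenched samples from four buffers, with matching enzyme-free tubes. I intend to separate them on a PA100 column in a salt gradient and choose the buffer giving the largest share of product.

Go ahead and book it, because anion exchange suits this reaction. These enzymes cause trouble when both donors are present. The earlier shift from galactose can then offset the later shift from glycerol-phosphate, leaving chains with several repeats nearly on top of the acceptor. Those products call for a high-percentage gel. Your tubes contain only UDP-galactose, so the enzyme adds one residue and stops, with nothing to cancel the shift.

1. Inject an enzyme-free sample to establish the acceptor's retention time.
2. Run the reactions with the same gradient, and look for a new tagged peak ahead of the acceptor. Earlier elution is expected after galactose addition.
3. Confirm that this peak is missing from the matching blank.
4. Calculate conversion as product area divided by the sum of product and remaining acceptor areas.
5. Choose the buffer with the highest conversion. If several have reached completion, sample earlier to distinguish them.

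This measures a single transfer, which is exactly the step your building block requires.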